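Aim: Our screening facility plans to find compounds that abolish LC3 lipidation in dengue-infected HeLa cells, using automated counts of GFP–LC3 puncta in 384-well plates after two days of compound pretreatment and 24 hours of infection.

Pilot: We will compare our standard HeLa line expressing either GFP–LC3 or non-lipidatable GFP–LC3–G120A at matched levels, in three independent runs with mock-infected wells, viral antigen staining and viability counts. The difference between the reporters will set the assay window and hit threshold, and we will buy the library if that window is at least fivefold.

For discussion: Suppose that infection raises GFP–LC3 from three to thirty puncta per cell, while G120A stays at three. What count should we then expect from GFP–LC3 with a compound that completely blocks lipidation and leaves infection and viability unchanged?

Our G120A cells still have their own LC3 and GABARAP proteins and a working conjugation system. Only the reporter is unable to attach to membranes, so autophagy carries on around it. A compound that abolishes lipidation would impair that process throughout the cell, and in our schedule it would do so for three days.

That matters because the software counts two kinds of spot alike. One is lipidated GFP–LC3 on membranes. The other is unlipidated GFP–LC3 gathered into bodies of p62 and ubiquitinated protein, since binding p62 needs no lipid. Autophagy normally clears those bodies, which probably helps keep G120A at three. Could there also be a third kind, in which infection brings unlipidated LC3 to membranes through a protein partner? A flat G120A count seems to exclude this, but we would have tested the mutant only alongside the cell's own lipidated LC3. That form is already concentrated on membranes and could take the binding sites first. Once a compound eliminates it, those sites might accept unlipidated reporter instead. No pilot well tests that situation.

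A perfect inhibitor might therefore leave many of the thirty puncta in place, and we have no grounds for predicting three.

The floor has to come from cells that cannot lipidate any LC3. We should put each reporter into an ATG5 knockout verified to lack LC3-II and compare infected with mock wells, which also accounts for p62 bodies that form without virus. A rise with both reporters would mean that recruitment survives without lipidation. Unless the knockout lowers the infected GFP–LC3 count at least fivefold relative to our standard line, we should change the readout before buying the library.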